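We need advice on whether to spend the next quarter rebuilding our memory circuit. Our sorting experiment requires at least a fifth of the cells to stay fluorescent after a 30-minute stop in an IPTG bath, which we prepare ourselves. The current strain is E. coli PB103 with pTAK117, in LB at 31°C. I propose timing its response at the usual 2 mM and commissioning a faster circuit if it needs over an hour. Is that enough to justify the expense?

That test could make you replace a circuit that already meets your needs. A half-hour pulse goes unrecorded at 2 mM, even though that dose works continuously, while 10 mM should switch about a third to a half of your cells. Test baths of 2, 5, 10 and 20 mM for 15, 30 and 60 minutes each. After two washes and three hours without inducer, score 500 or more cells per condition against uninduced ones, recording each minimum beside its dose. Hold the redesign, and plan around a 10 mM bath.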